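The transport assay I've been reading about is meant to detect slowed delivery of proteins to the cell surface. Depleting the export protein SEC23A hardly affects cells making little cargo, probably because its relative covers for it. The defect emerges in heavily loaded cells, so averaging everything obscures it.

A zebrafish method makes a similar point. Steroid-treated larvae show almost no torn muscle until warming sets them swimming, probably because resting fibres bear little strain. In both, the size of the effect depends on what the system is being asked to do.

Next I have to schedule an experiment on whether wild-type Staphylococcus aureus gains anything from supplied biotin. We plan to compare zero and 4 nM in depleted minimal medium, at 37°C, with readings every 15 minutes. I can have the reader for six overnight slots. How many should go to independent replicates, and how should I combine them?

Every slot would repeat one undemanding condition, my equivalent of light cargo or motionless fish. If biotin synthesis keeps pace at 37°C, six replicates will just make me more confident in a negative that I'd apply too widely.

The benefit can disappear at that optimum, while at 30°C biotin can bring doubling time down from around four hours to two and a half. Cooling as the challenge is a fact about this bacterium that the fish wouldn't have taught me. Other labs have mixed results, so I need to see it myself. I'll ask for three independent runs at each temperature, extending the 30°C slots to about 40 hours. I'll estimate the biotin effect separately at each temperature, without pooling them.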